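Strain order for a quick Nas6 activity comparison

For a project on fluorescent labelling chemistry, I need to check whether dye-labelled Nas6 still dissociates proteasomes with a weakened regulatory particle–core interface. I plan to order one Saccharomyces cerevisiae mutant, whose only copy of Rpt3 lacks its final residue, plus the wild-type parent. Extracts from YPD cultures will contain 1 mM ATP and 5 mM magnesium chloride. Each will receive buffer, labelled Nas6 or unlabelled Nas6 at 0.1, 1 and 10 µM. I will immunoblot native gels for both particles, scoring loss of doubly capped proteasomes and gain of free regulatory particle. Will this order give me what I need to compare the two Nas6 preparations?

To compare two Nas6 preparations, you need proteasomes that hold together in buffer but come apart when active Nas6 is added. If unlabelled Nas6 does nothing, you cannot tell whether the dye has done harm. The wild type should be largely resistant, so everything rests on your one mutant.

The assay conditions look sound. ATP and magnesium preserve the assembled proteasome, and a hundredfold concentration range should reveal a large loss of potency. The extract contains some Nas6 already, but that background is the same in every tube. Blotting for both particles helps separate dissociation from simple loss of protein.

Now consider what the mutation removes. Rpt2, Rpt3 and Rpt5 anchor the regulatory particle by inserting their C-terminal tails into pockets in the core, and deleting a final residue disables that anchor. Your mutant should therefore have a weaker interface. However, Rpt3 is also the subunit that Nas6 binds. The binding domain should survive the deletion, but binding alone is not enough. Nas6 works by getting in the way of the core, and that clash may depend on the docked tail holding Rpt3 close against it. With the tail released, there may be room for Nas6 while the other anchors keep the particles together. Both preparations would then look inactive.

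None of this establishes that releasing the tail really makes such room. Rpt3 is still held in the ATPase ring, which is still seated on the core through its other anchors. The clash could well remain, with less binding energy to withstand it. So is there any actual reason to distrust this allele?

What little experimental evidence there is on the mutant says no, and that is something a picture of the interface could not have supplied. Losing the single terminal residue is enough to make its proteasomes sensitive to Nas6 in ATP, and leaves sufficient capped particles to score. The parent tends to stay intact even at your highest dose. You will see whether your own extracts behave this way from the buffer and unlabelled Nas6 lanes that you have already planned.

Go ahead with the order as written, the Rpt3 truncation plus its wild-type parent. It should give you what you need. If labelled Nas6 depletes doubly capped proteasomes and releases regulatory particle over the same dose range as unlabelled protein, the dye has probably done no major harm.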